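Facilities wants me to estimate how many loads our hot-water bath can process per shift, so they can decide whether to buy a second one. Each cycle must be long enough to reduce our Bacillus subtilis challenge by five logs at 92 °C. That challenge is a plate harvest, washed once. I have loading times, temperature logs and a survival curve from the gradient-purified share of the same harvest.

The purchase hinges on the hold, and this curve would probably make me overstate capacity. Once-washed spores, above all those from plates, withstand wet heat longer than purified ones, even with identical core water, calcium dipicolinate and germination. No standard multiplier fixes that. First I need 92 °C survival curves for our actual challenge in the process liquid, from at least two harvests. I'll read off the longest five-log time, add lag and a batch allowance, and verify it at the coldest point. Loads per shift then equal shift length divided by that total plus handling time, rounded down.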